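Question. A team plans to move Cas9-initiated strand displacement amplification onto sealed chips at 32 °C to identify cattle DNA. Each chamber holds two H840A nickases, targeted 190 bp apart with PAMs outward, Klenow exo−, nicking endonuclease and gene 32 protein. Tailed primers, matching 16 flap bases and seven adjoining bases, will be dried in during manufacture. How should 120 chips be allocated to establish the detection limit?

Model answer. The allocation assumes that copies can themselves be copied, yet each is synthesized toward a protein that is never removed. If a bound protein keeps the end of a template from being read, the primer meant for that end loses most of its site. This defect would be shared by every replicate, so replication could not average it away.

In tubes near 37 °C, Cas9 apparently blocks Klenow in this manner. On the chips, that would leave seven bases for second-round priming, further weakened by gene 32 protein. Cooling by five degrees is unlikely to compensate. The team could spend the whole batch measuring a very poor detection limit and blame the device.

Manufacture should therefore be split, with primers settled first. Near 37 °C, the 3′ overhang past the flap needs its own predicted Tm above 50 °C, and the flap segment's Tm counts for little. That empirical value may shift at 32 °C, so make 24 pilot chips covering four overhang lengths, such as 7, 15, 20 and 25 bases, with at least one exceeding it. For each length, run three chips with ample target and three without Cas9. Only when a design gives strong, Cas9-dependent signal should it go into the remaining 96, allowing 16 replicates at each of five dilutions and 16 blanks.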